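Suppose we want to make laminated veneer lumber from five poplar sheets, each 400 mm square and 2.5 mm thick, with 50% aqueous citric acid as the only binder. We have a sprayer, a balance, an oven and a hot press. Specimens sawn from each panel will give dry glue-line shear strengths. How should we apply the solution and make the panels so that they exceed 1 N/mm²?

Each shear value comes from a joint where two faces meet, so work backwards from those faces. Treated poplar bonds well to untreated poplar, whereas two equally treated faces delaminate severely, although that failure rests on a brief, unquantified observation.

Coating everything changes both where the acid sits and how much the joint holds. Nobody knows which matters, so two half coats cannot be assumed safe. A single coat of about 134 g of solution per square metre works under either explanation.

Five plies make four joints and therefore need four coats, each weighing 134 × 0.16, or about 21.4 g. Spray and mark one face on each of four sheets, then dry the veneers at 60 °C for 6 hours. Stack them marks upward, grain parallel, under the untreated fifth.

Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. Inspect for delamination and test dry shear, expecting nearly three times your target. Build every panel with one treated face per joint.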